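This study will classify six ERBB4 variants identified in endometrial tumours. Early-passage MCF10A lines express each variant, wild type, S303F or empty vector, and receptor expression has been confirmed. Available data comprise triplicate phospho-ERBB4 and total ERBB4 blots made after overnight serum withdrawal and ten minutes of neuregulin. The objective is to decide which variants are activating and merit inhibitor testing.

The conventional analysis would label variants that match wild type on these blots as non-activating. Activating variants can also match under those conditions, so such results will be recorded as undetermined. Reproducible increases will count as positives.

**Primary measurement.** Phosphorylation will be measured under the deprivation used to test growth. One day after sparse plating (day 0), cells will be washed into EGF-free medium retaining 10% serum and the other supplements, with or without 50 ng/mL neuregulin-1β throughout. Wells will be fed identically and lysed on day 8.

**Endpoint.** Each phospho/total ERBB4 ratio will be divided by the corresponding wild-type ratio. Values reproducibly above one will indicate activation, since no fold-change cutoff is established. Total receptor will also be reported.

**Growth.** Parallel 96-well cultures will start at 2,000 cells per well. Day 8 viability will be divided by day 0 viability and normalised to wild type.

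**Validity.** Support for this timing is limited, so negatives will be interpreted only when S303F exceeds wild type. They will then be retested in IL3-deprived Ba/F3 cells.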